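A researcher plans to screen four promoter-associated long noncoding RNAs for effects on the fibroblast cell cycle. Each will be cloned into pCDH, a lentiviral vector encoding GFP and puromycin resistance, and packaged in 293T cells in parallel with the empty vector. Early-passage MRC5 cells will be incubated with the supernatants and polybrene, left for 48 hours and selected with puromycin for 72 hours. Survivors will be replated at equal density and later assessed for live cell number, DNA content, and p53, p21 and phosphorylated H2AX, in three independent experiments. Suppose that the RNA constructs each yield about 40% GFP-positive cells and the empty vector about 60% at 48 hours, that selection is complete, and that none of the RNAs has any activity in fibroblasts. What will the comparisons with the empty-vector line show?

With inactive RNAs, any difference must come from how the lines were made. Polybrene can slow primary fibroblasts, spent 293T medium can stress them, and integration and GFP expression impose some burden. These exposures are largely shared, so only the unequal viral dose needs sizing. Poisson estimates give roughly 0.5 infectious units per cell for the RNA constructs and 0.9 for the empty vector, or about 1.3 and 1.5 integrations per survivor. That gap is too small to make a substantial difference in damage signalling likely.

Puromycin could also stress survivors that express too little resistance enzyme, activating p53 and p21. For this to mimic an RNA effect, the insert-bearing cells would need appreciably poorer protection. However, the resistance cassette in this type of pCDH vector has its own promoter, most survivors in both groups carry one copy, and modestly lower titre is expected from a longer vector without implying weak expression. Comparable GFP intensity among survivors would confirm this.

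Selection also leaves the RNA cultures with about two-thirds as many cells. Making up that deficit takes only about 0.6 extra doublings, which is negligible for early-passage MRC5 cells. Replating at equal density removes the difference in starting number and crowding.

The four RNA lines should therefore be essentially indistinguishable from the empty-vector line in live cell number, DNA content, p53, p21 and phosphorylated H2AX. All five may show some stress relative to untreated cells, but the planned comparison should correctly show no effect.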